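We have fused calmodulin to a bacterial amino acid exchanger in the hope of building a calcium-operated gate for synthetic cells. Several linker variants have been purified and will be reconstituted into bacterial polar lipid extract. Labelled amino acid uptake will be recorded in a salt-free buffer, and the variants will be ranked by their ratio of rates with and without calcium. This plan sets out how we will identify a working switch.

A large ratio against EGTA alone will not qualify a variant. Removing divalent cations from these negatively charged membranes can stop uptake, probably by destabilising them, so every fusion could look like an excellent switch when calcium is returned.

All variants will instead be reconstituted with 5 mM EGTA and about 3 mM MgCl₂, then handled and assayed with magnesium present. Both assay buffers will have about 1.5 mM free Mg²⁺. The calcium-free total is given by free + total EGTA × free/(Kd + free), with the apparent Kd for our conditions. In the other buffer, about 6 mM CaCl₂ saturates the 5 mM EGTA, leaving nearly all magnesium free. Both will be adjusted to pH 7.4.

The exchanger without calmodulin will accompany every run. If it needs calcium, we will titrate magnesium to an uptake plateau before ranking anything. This check matters because the artefact is documented for only one, unrelated carrier. Using initial rates normalised to incorporated protein, we will accept a fusion only if it responds while the bare exchanger and a folded version with disabled calcium sites do not.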